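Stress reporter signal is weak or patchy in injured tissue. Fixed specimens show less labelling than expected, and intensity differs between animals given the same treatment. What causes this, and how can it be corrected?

The likeliest cause is sampling outside the reporter's peak, compounded by differences in injury, although fixation can also lose signal. The quickest test is to image a few injured specimens live, then again after fixation, alongside uninjured controls. Weak live signal points to timing, injury or the reporter, while a drop afterwards points to processing.

1. The timing may be wrong. Transcriptional reporters need hours to accumulate, so try 4, 8, 24 and 48 hours after injury.
2. The injury or animals may vary. Match age, sex and temperature, and plot signal against wound size or a cell death marker.
3. Processing may be quenching fluorescence. Use fresh, methanol-free 4% formaldehyde, about 20 minutes for small tissues, and avoid alcohols and acidic mountants. An antibody against the fluorescent protein often recovers the signal.
4. Antibodies may not be penetrating, especially if edges are bright and centres dim. Use 0.3% Triton and incubate overnight at 4 °C with rocking, or cut sections.
5. Reporter dosage or silencing may differ. Use animals with the same insertion and copy number, and test them with a strong, known inducer.

Process groups together, image at identical settings and normalise to uninjured tissue. If patchiness persists, check an endogenous target by antibody or in situ hybridisation. A matching pattern means the patchiness is real, which is common in stress responses.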